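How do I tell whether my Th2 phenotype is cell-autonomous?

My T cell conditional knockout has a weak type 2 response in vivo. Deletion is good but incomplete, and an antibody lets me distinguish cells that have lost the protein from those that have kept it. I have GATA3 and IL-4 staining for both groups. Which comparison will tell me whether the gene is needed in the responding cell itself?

Most people would first compare deleted and undeleted cells in the same animal, and read a tie as evidence against autonomy. However, Th2 differentiation relies on IL-4 from the responding population. Disable most of that population and the intact minority may never get enough signal, so both groups fail even when the gene is needed intrinsically.

Check your undeleted cells against separate, equally challenged controls. If they respond normally, or clearly beat the deleted cells, they are informative. If both groups are similarly depressed, let mixed bone marrow chimeras decide.

Give irradiated recipients a 1:1 mixture of control and mutant marrow, with CD45 alleles distinguishing both donors and the host. Allow eight weeks or more, challenge, and run a paired test on the donors' GATA3+ IL-4+ frequencies.

Mutant failure beside a vigorous control response means the defect is autonomous. Two normal responses point toward the environment. Two poor responses settle nothing, so try a smaller mutant share. Evidence for this masking effect is limited, which makes that first check worth doing in your own line.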